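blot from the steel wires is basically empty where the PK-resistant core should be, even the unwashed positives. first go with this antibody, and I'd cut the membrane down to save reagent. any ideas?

I'd check the antibody's epitope first, since losing the unwashed positives points to detection or recovery. In order:

- The antibody may not see your core. PK removes roughly residues 23 to 90, so N-terminal antibodies lose their target, and 3F4 recognises hamster and human PrP but not wild-type mouse. 6D11 or Sha31 covers both rodents.
- You may have cut off the bands. The core runs at about 19 to 30 kDa, but PrP dried onto steel and digested there may stay at its undigested 25 to 35 kDa, only weaker. Keep at least 15 to 40 kDa and check both regions.
- The wires may be yielding too little. Pool five to ten, boil for 10 minutes in just enough 2x SDS sample buffer to cover them, and load it all.

To tell these apart, run one uncut blot with infected homogenate before and after PK, a few dilutions of the digest, and eluates of infected and uninfected wires before and after PK. Check transfer with Ponceau.

If only undigested homogenate shows, suspect the epitope. If neither homogenate lane shows, check species reactivity and the secondary. If the triplet appears but the wires stay blank, it's recovery, or overdigestion if their undigested eluate shows. If everything appears, it was probably the cut. Count unshifted bands on infected wires as resistant, provided PK clears a good signal from the uninfected ones.

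If pooling isn't enough, use steel beads for more surface area, or put wires directly into RT-QuIC. To save antibody, incubate the whole membrane in a sealed bag with 2 to 3 mL.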